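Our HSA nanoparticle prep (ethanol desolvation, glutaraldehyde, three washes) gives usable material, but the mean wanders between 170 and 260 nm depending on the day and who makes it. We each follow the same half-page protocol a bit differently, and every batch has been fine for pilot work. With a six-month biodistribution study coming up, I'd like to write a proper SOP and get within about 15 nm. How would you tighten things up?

I'd fix the starting pH and the ethanol addition first, since these usually account for most of the variation. Have everyone make one batch while you watch, and write down where they differ.

Keep your current recipe where it is specific. Otherwise, a sound default is 100 mg HSA in 2 mL of 10 mM NaCl, adjusted to pH 8.2 ± 0.1 and filtered, followed by 8 mL ethanol from a syringe pump at 1 mL/min. Specify the vial, stir bar, needle position, speed (say 550 rpm) and temperature (22 ± 1 °C). Fix the glutaraldehyde dose and time, for example 60 µL of 8% for 18 hours, and state washes in g, minutes and resuspension settings.

Reserve one lot each of HSA and glutaraldehyde for the whole study, because albumin lots differ in dimer and fatty acid content. Standardize the DLS diluent, concentration and temperature too, and have everyone measure one shared sample to reveal measurement scatter.

Then have each operator make three batches on different days, accepting those within 15 nm of target with a PDI below 0.15. Record size before and after washing to locate any remaining drift, and use pH to tune the mean, with higher values giving smaller particles. If the spread is still too wide, use one operator and pool passing batches, after confirming their storage stability.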